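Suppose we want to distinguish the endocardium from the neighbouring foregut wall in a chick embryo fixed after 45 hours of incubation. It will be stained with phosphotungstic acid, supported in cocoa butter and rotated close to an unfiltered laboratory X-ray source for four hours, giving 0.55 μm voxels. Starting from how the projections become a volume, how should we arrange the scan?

Reconstruction assumes that every projection shows the same object. Write the displacement of a tissue point x at time t as d(t) + u(x,t), where d is a shared shift and u is local deformation.

Drift correction removes d and leaves u. Here, just 2 μm of deformation spans nearly four voxels, spreading a thin layer's signal and lowering its peak. We must therefore limit u physically.

Radiant heat from the source probably contributes, which suggests a reflector. Enclose a 4 mm straw of cocoa butter in three layers of aluminised Mylar, about 120 μm together. This can give sharper, stronger, less collapsed layers. The film also filters the beam, possibly supplying some of that gain, so determine exposure after wrapping. Keep reference-scan correction for d.

Neither measure alters the starting shape. Shrinkage and lumen collapse remain, so obtain heart shape by confocal imaging before preparation.

Finally, deformation may outlast a scan, so a fair check needs two spares, scanned wrapped and bare in opposite orders at equal settings. When sharpness and signal favour wrapping in both, scan the real specimen wrapped.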